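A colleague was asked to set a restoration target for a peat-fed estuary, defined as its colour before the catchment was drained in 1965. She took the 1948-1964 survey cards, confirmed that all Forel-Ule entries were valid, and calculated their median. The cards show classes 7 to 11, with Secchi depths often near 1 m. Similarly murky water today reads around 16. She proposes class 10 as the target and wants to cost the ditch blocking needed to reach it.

Metre-deep visibility in peaty water, with no colour above 11, suggests missing tubes. Class 11 ends the Forel set, and browns require the Ule set (12-21). Her target may describe a colour the estuary never had.

Before costing anything, she should count each year's turbid readings of 12 or more. Where almost none appear but comparable full-scale data predict many, she should exclude the whole year, even without a documented equipment change. If no pre-drainage years survive, these cards cannot supply a colour target, and she should base one on Secchi depth instead.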